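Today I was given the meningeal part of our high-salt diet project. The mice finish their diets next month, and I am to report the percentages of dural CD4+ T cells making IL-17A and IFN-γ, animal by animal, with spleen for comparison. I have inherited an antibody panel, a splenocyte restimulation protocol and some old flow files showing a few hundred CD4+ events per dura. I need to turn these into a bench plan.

My limiting resource is live cells. The counting standard error is √(p(1−p)/n), so a 10% frequency is uncertain by three points if I collect 100 cells, against one point with 900. Making a suspension and then stimulating it, as for spleen, reportedly gives much worse viability in dura. That would shrink n and might remove some subsets more than others. So I'll stimulate the membrane whole and use the enzymes afterwards.

I'll peel each dura from its skullcap under ice-cold PBS without cutting it up. It goes straight into RPMI with 10% serum, 10 mM HEPES, PMA at 20 ng/mL, ionomycin at 1 µg/mL and brefeldin A diluted as the supplier directs. It stays submerged for 4 hours at 37°C with 5% CO₂.

Next I'll move it to 1 mL of RPMI with 2% serum, 10 mM HEPES, collagenase D at 2.5 mg/mL and DNase I at 125 µg/mL, for 30 minutes at 37°C. I'll include brefeldin A here too, since secretion can resume without it, and spin the spent medium to return any cells that wandered out. Neither precaution has been tested, but both are cheap.

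After vortexing and firm pipetting, the sample goes through a 70 µm strainer, gets two cold PBS washes and moves to a V-bottom plate. Viability and surface stains come first, followed by fixation, permeabilization and cytokine antibodies.

I'm relying on one lab's unquantified experience, and the doses aren't proven optima. Before the diets end, I'll run a few matched duras each way with the same reagents. I'll compare viability, cytokine signal over a whole dura in brefeldin A alone, and absolute live CD4+ numbers, because cells that fall apart never register as dead.

The spleens will still be stimulated as suspensions, which I must state beside any comparison between the two tissues.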